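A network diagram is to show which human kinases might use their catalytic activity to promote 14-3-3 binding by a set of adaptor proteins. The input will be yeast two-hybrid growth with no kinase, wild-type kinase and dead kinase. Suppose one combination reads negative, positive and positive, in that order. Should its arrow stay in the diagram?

Growth occurs whenever enough bait and prey meet. Phosphorylation could bring them together, but so could a kinase holding both. Dead-mutant growth therefore implies only that normal activity is unnecessary for the reporter. Indeed, dead PAK5 supports growth with estrogen receptor α and 14-3-3β, probably by bridging, while overexpressed PAK5 needs activity to elevate receptor phosphorylation and pull-down in HEK293 experiments.

The arrow thus needs mammalian evidence. Two usable quantities are P, the immunoprecipitated adaptor's phosphoprotein stain divided by total stain, and B, its pull-down by recombinant 14-3-3. Measure both with active, equally expressed dead, and no added kinase. Draw the arrow dashed meanwhile, and upgrade it to a supported candidate if activity raises P and B.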